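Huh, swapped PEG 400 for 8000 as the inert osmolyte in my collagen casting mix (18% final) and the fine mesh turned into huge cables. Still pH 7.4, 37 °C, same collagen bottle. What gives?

PEG 8000 is almost certainly crowding the collagen into bundles. Its much larger coils are excluded from the space between neighboring collagen molecules and fibrils, which pushes them together sideways. This depletion attraction is much weaker with PEG 400, which behaves more like a small solute. PEG 8000 coils nominally fill the whole solution at roughly 20% w/v, so at 18% long, thick cables are what you'd expect.

The swap also changed your osmotic conditions. Assuming w/v, 18% is about 450 mM for PEG 400 but only 23 mM for PEG 8000. Large PEG is strongly nonideal, so the osmotic pressure falls severalfold rather than twentyfold, but the two mixes are no longer equivalent.

To confirm it, cast small gels with 0, 2, 4, 10 and 18% PEG 8000 alongside your PEG 400 recipe, keeping collagen and salt constant. Hold an aliquot of each on ice. Cloudiness or strands that pellet in the cold indicate precipitation, while a clear mix that coarsens on warming indicates bundling during assembly. Poor mixing can add to it, since viscous PEG stock creates concentrated pockets and pipetting draws aggregates into ropes. If the cables follow the pipetting swirls, premix the PEG and buffer thoroughly and add the cold collagen last.

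If you just need an osmolyte, go back to PEG 400. Sucrose or sorbitol at matched osmolality is a reasonable alternative, though both can slow fibril formation, so check the mesh again. If you need the large PEG, gel the collagen first and add the PEG afterward, allowing for some shrinkage. To apply osmotic pressure while keeping PEG out of the gel, separate them with a dialysis membrane of about 1 kDa cutoff, which will also draw out water and concentrate the collagen.

Should you want to keep the cables, which resemble the bundles in perimysium or lung, stay near 18%, gel for an hour at 37 °C and wash twice with PBS before adding cells. Expect a stiffer gel too. For intermediate fibers, try 35 to 300 kDa PEG at the same volume occupancy, which takes less PEG by weight. Larger PEG tends to give shorter, thinner fibers, possibly because viscosity hinders assembly, but check by reflectance with your own collagen.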